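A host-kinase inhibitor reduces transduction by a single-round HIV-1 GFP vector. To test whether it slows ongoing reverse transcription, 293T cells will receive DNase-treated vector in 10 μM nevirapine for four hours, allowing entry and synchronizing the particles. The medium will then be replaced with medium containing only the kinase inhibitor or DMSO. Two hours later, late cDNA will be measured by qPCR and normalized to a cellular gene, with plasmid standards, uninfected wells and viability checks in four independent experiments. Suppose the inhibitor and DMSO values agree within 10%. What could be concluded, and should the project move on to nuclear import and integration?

Nevirapine at 10 µM is roughly a hundred times the concentration that halves infection. A single medium change commonly leaves a few percent of the old volume, giving perhaps 100 to 500 nM before counting drug that diffuses back out of the cells. No washes are described, so there is a real risk that reverse transcription stays substantially inhibited in both arms.

Even with complete release, two hours is short. Late products require both strand transfers and the copying of several kilobases, and they generally accumulate over about six to twelve hours. The four hours in nevirapine allow entry but little of that synthesis. The sample would therefore catch only the earliest finishers. Against this small signal stands plasmid carried over from vector production, which DNase reduces but often does not eliminate, and which ordinary late-product primers also amplify. If background supplied 90% of the measured copies, halving real synthesis would lower the total by just 5%.

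The listed controls do not exclude this. Uninfected wells receive no vector and hence no contaminating plasmid. Standards show that the qPCR counts accurately, while the cellular gene and viability checks account for cell number and toxicity, but none shows that new cDNA was made. Four experiments could agree closely because each measured the same background. Agreement within 10% would therefore leave open whether the inhibitor slows reverse transcription.

The project should not move on from that result. Run the experiment with several washes at release and samples at about 0, 2, 4, 8 and 12 hours, and include infected wells kept in nevirapine throughout to define the background. If the DMSO signal climbs well above those wells and the inhibitor curve tracks it, proceed to nuclear import and integration. If the inhibitor curve lags or plateaus lower, stay with cDNA synthesis and stability. If DMSO never clears the background, fix the release or vector cleanup before interpreting the comparison.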